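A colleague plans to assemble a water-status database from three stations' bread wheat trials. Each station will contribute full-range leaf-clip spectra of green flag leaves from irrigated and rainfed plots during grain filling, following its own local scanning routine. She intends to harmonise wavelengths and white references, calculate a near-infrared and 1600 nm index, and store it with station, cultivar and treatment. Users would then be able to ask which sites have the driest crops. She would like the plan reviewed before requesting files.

Most people would align the spectra and pool the index, as she proposes. That leaves leaf face uncontrolled. In durum flag leaves, the lower face reads wetter on 1600 nm indices, which may reflect structural or compositional differences between the faces. If bread wheat behaves similarly, a station that scans undersides would seem to have wetter crops. Subtracting station means would also erase the site differences she wants.

She should ask each station which face it scans and store the answer as upper, lower, mixed or unknown. For mixed or unknown faces, the better candidate is equivalent water thickness, fitted to each spectrum with PROSPECT 5. In durum it separates water regimes with no detectable face effect.

Since this is another species, she should request scans of both faces from about 20 leaves in each of the wettest and driest treatments. Neither measure should be pooled across faces if its paired face gap is a meaningful fraction of its treatment gap.

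I recommend comparing indices only within one recorded face, and merging on thickness once it passes that check.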